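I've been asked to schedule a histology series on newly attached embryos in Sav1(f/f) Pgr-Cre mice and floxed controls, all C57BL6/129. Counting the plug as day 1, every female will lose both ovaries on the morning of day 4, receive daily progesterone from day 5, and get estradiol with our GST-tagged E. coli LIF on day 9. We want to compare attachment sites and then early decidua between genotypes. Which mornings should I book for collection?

The genotype makes me think about timing first. In an ordinary pregnancy, these gland-deficient mice approach receptivity about a day late. LIF fails on day 4 and restores attachment on day 5, so their sites are a day younger than those of naturally implanting controls. In that design I would have to stagger the collections.

My females will have no ovaries from day 4, though. Their embryos will wait in diapause under progesterone until I trigger attachment on day 9. Under this regimen, mutants reach the site numbers and decidual marker levels of identically treated controls on the same collection days. That holds whatever produces the lag in an ordinary pregnancy. Holding the mutants back a day would only make their sites older than the ones I compare them with.

So both genotypes get one calendar.

1. I will remove both ovaries on the morning of day 4.
2. I will give 2 mg progesterone in sesame oil subcutaneously every day, from day 5 through the day before each animal is collected. The later cohorts therefore keep receiving it after activation.
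3. On day 9, I will give 25 ng estradiol-17β in sesame oil subcutaneously and 50 µg of our LIF intraperitoneally. The controls get both injections too.
4. On day 10, I will inject the first cohort intravenously with 100 µL of 1% Chicago Blue in saline, count the blue bands and fix the sites.
5. On days 11 and 13, I will collect the other cohorts for decidual histology and for Bmp2 and Wnt4 staining.

Each mutant will be processed beside a control taken that same morning. I'll book days 10, 11 and 13 for both genotypes and go ahead with the protocol as written.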